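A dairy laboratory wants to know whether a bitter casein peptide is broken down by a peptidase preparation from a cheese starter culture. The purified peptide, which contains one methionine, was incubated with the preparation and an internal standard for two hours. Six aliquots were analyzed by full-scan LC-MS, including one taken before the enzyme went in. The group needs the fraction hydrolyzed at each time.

Start from the fates of a molecule. It can stay unmodified (U), gain oxygen while remaining full length (O), or be cut (C). Barring other losses, U + O + C is constant, so the fraction cut is

1 − [U(t) + O(t)]/[U(0) + O(0)].

Using U alone assigns every newly oxidized molecule to C. Since methionine oxidation can claim nearly half a peptide in two hours, an inactive preparation could look effective.

Each oxygen adds 15.999 Da, so a peptide of average mass M and charge z appears at m/z = (M + 15.999n + 1.007z)/z. Extract n = 0, 1 and 2, integrating each at its own retention time over the same charge states. If the forms respond similarly, U + O is proportional to R, their summed area divided by the internal standard area. The fraction hydrolyzed is therefore 1 − R(t)/R(0), and growing fragments should confirm it. If R drifts as oxidation rises, check responses with a deliberately oxidized standard.

An enzyme-free blank could supply O only if both tubes oxidized equally. Limited evidence suggests that the preparation itself can matter, so measure O in each aliquot.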